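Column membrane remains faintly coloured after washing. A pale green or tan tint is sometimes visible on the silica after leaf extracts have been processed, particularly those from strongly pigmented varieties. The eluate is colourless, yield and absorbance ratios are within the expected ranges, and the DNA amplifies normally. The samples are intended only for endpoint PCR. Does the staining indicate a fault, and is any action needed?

No, the staining does not indicate a fault, and no action is needed. A faint green or tan tint is common after processing leaf extracts, especially from strongly pigmented varieties. The green is residual chlorophyll and its derivatives, while the tan is usually oxidized phenolic material. Small amounts of both can remain on the membrane through the washes and elution.

What matters is whether anything troublesome leaves the column with the DNA. Your eluate is colourless, the yield and ratios are normal, and the DNA amplifies, which is the most direct test of its suitability for endpoint PCR. Use the samples as they are and keep the same protocol. An additional cleanup would only cost time and some of the DNA.

The tint would deserve attention only if a future batch also gave coloured eluates or weak amplification. In that case, run the PCR with undiluted template and a 1:10 dilution side by side. Better amplification from the dilution points to inhibitors, and using the diluted template is often all the remedy you need. For later extractions of that variety, use about half as much tissue, choose younger leaves and add one extra wash before the usual drying spin.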